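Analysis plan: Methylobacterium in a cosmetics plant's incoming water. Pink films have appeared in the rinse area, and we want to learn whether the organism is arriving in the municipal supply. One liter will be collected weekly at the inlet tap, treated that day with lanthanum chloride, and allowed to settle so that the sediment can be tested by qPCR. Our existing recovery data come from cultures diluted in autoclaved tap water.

Applying the existing procedure unchanged is tempting, but lanthanum that works in autoclaved water can fail entirely to concentrate cells from a fresh tap sample. We will therefore dissolve sodium bicarbonate to 20 mM (1.68 g/L) before adding 0.2 mM LaCl₃. Correcting pH within 7 to 9 does not provide this benefit. Because improvement is species-dependent and unconfirmed for Methylobacterium, we will first assay both phases of spiked, non-autoclaved inlet water. Our goal is over 60% of the target in the retained tenth, with about 10% indicating no enrichment.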